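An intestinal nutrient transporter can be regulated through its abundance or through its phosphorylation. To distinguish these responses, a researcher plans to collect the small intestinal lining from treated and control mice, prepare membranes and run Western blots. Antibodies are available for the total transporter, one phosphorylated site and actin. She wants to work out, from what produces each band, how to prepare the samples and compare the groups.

The natural first choice is to scrape and freeze, minimizing the time for phosphorylation to change. However, a band also depends on how much protein survives.

Let L be loading, T transporter abundance, p the phosphorylated fraction and s the intact fraction. The total signal scales as L × T × s, and the phospho signal as L × T × s × p. Thus (phospho/actin)/(total/actin) tracks p, provided that both forms survive equally and stay above background.

For a fragile transporter such as LAT4, scraping can make s too small to measure anything, probably by rupturing cells among mucus and digestive proteases. Survival therefore outranks speed, and washing must precede cell breakage.

1. Slow the enzymes by working at 0–4°C. Add protease and phosphatase inhibitors at collection, at lysis and preferably during chelation.
2. Remove luminal material by opening the gut and wiping gently with a coverslip at 45°, sparing the mucosa. Cut 1–2 cm pieces into 20 mL calcium- and magnesium-free PBS. Shake vigorously for 10 seconds in each of three 20 mL changes.
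3. Loosen the epithelium by rotating slowly for 30 minutes in PBS containing 2 mM EDTA. Discard the solution.
4. Collect villi with five gentle inversions in 20 mL PBS, then 15 vigorous ones in fresh PBS. Inspect both supernatants and adjust agitation if release is poor.
5. Pellet for five minutes at 1,500 rpm (roughly 400 × g). Resuspend in PBS, spin for three minutes at 1,000 rpm and discard the suspended debris.
6. Only now lyse, using two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear for 15 minutes at 2,000 × g. Pellet membranes from the supernatant for one hour at roughly 100,000 × g, resuspend in 30 µL of the same buffer and snap-freeze for −80°C storage.
8. Incubate 15 µg in reducing Laemmli buffer for 20 minutes at room temperature, blot and calculate the ratio.

Changes in p remain detectable, but its drift and the gain in s are uncertain. Check a pilot for full-length protein and fragments, ideally against knockout tissue.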